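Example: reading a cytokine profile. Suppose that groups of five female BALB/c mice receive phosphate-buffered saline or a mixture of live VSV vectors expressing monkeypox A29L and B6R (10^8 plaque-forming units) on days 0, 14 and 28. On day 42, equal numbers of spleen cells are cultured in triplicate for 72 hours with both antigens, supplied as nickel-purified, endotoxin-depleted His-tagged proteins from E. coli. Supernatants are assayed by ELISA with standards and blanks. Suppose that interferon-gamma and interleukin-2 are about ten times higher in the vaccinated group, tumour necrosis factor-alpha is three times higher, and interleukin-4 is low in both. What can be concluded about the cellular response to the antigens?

The main alternative to antigen recall is that the live vector has left the spleen generally activated. Saline controls do not reproduce vector exposure, and no unstimulated cultures are described, so this possibility is not formally excluded. To explain the result, however, it would have to sustain tenfold differences in both interferon-gamma and interleukin-2 two weeks after the last dose. VSV is normally cleared within days in immunocompetent mice, particularly after repeat dosing, and the innate cytokine burst subsides with it. Vector-specific T cells will remain, but they need their own antigen to secrete much cytokine, and proteins made in E. coli supply no VSV antigen. Interleukin-2 in particular points to T cell receptor stimulation. Lingering activation could contribute some background but is unlikely to produce this pattern.

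A second concern is residual bacterial material in the protein preparations. Endotoxin has been depleted, both groups receive the same proteins, and neither was immunised with E. coli material. Traces could raise tumour necrosis factor-alpha, perhaps somewhat more in previously stimulated macrophages, making that threefold difference the least specific finding. They would poorly explain a tenfold rise in interleukin-2.

Low interleukin-4 also needs modest interpretation, since it is consumed during a 72-hour culture and can understate a Th2 component. That prevents a claim that Th2 cells are absent, but the strong interferon-gamma response, in a strain inclined towards Th2 responses, still supports a type 1 bias.

The reasonable conclusion is that vaccination induced a Th1-biased cellular recall response to the A29L and B6R mixture. Medium-only wells and an empty-vector group would quantify the probably small nonspecific share. Because the antigens were pooled and whole spleen cells were used, the result does not show which antigen dominates, how CD4 and CD8 cells each contribute, or whether the mice are protected.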